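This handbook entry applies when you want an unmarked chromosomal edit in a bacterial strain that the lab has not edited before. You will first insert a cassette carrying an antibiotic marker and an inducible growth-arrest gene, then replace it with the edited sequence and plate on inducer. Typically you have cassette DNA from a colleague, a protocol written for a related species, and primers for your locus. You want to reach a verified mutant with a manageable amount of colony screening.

The usual approach is to follow the relative's protocol and pick a few extra colonies in case selection is weaker. Its flaw is that selection may vanish altogether. Xylose-inducible fst-sm cassettes with XylR(A7S) or XylR(A7T) work equally well in Streptococcus mutans, yet in S. gordonii the first barely selects while the second cuts counts about a thousandfold.

1. Sequence the repressor, promoter, ribosome binding site, and toxin gene. Cassettes can pick up mutations during construction, and published performance belongs only to the matching allele and host.

2. Obtain several variants, because success in the original host may not distinguish them. For S. mutans, S. sanguinis, or S. gordonii, start with fst-sm and XylR(A7T). That advice rests on few strains, so test it in yours.

3. Search the host's chromosome and plasmids for the matching antitoxin, which could neutralize the cassette.

4. Insert the variants at your intended locus and plate dilutions of several clones with and without inducer. Calculate R as uninduced CFU/mL divided by induced CFU/mL. This is the deciding test, so do it before any replacement.

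5. Keep a variant with R of at least 1,000 and normal uninduced growth. Slow growth suggests leakiness, which favors suppressor mutations.

6. If R is near one, change the variant, because extra picking is impractical. Also try a second locus, since the insertion site can itself cause failure.

7. Estimate the correct fraction as p = f/(f + 1/R), where f is your replacement frequency. Screen ln(0.05)/ln(1 − p) colonies for a 95% chance of a hit. At f = 0.001, this means five colonies for R = 1,000 and about 2,500 for R = 1.2.

8. Run a no-DNA control beside the replacement to reveal background survival. Confirm marker loss, sequence the edit, and complement any phenotype to exclude secondary mutations.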